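Particle counts are meant to tell virologists how much protective, interfering influenza material a batch holds. Yet batches started from very few particles per cell can count normally and suppress virus poorly, probably because particles missing the interfering genome segment still register.

Likewise, biochemists use light scattering to find additives that protect frozen proteins. A low dose can keep the signal flat after thawing while rescuing almost nothing, since halting aggregate growth is easier than preventing aggregates. Both readings pass an easier test than the one that matters.

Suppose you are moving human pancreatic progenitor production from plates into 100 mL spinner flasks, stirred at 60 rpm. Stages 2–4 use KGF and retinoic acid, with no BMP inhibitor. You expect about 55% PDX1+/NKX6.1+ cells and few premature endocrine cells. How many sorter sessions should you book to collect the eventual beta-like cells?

That booking would rest on an intermediate count, which stays reassuring when only a later requirement fails. Your double-positive cells correspond to the counted particles, and endocrine yield to actual protection, so you risk paying for sessions with little to sort.

On plates, progenitors made without BMP inhibition can carry an intestinal program and yield almost no beta-like cells, however few differentiate prematurely. We suspect that spinners could behave similarly, and ask for a pilot first.

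Add CDX2 to your stage 4 panel, and report triple-positive cells divided by all PDX1+/NKX6.1+ cells. If that share is high, run a second flask with Noggin, 50 ng/mL, across stages 2–4. Don't substitute a stage 2 pulse of LDN193189, which lowers CDX2 without improving endocrine differentiation. Induce both flasks identically, and book sessions from the measured C-peptide+/NKX6.1+ yield.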